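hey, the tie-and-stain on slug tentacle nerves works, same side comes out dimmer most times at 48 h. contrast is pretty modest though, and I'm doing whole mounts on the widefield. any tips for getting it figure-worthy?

Your biggest gain is probably a confocal stack, since widefield haze flattens whole-mount contrast. Otherwise, I'd try these in order:

1. Take z-stacks of your existing slides, deconvolve, and project the same depth on both sides.
2. Desheath if practical, wash for a full day after each antibody, and clear in 80% glycerol with antifade.
3. Use a far-red secondary to reduce autofluorescence, and try two- and fourfold more dilute primary.
4. If it's still hazy, cut 15 to 20 µm longitudinal cryosections.

Show both sides of the tie in one unsaturated field, beside a sham with identical settings. Then plot the background-subtracted proximal/distal ratio for every animal, including those that went the other way. A modest difference is convincing when readers can see it repeat.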